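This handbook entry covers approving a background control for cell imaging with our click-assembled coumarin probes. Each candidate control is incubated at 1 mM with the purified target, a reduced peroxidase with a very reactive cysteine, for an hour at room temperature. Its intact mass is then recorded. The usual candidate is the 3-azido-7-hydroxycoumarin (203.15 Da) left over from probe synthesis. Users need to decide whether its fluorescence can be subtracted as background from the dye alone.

1. Search for +175.14 Da (203.15 − 28.01), because a reactive thiol can attack this azide without copper, releasing nitrogen and leaving a sulfenamide.
2. Extend deconvolution below the parent to catch sulfur loss at −32.06 Da, which may represent fragmented adduct.
3. Confirm that both peaks are absent from vehicle-only and thiol-blocked samples, since evidence across proteins is limited.
4. Use the corresponding aminocoumarin as the imaging control, even though labeling at micromolar concentrations is unproven. The precursor carries a reactive group that the finished probe lacks, so subtracting its signal can mislead.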